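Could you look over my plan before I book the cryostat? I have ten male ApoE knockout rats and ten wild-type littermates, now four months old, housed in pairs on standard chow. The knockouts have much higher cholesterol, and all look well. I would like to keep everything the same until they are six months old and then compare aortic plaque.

High cholesterol arises in these rats because they clear lipoproteins poorly. Adding a Paigen diet (21% fat, 1.25% cholesterol, 0.5% cholate) can suddenly kill them all within two weeks, apparently through lung edema, while sparing wild types. Yours eat chow, so go ahead without a survival pilot. Stain ten frozen root sections, roughly 180 µm apart, with Oil Red O, and compare each rat's mean plaque percentage between genotypes. Expect mild lesions, but findings vary across labs, so verify that in your first sections.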